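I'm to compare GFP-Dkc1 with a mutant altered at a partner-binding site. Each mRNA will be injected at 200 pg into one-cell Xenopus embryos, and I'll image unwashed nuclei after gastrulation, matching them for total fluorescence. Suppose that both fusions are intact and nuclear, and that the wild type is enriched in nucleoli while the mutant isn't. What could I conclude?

A tagged core subunit missing from an organelle makes me ask whether it ever had a chance to get in. When the organelle is finished first, existing copies can apparently keep newcomers out. That is probably why even wild-type Dkc1 fails to accumulate in full-grown oocyte nucleoli, which readily accept Gar1 and Nhp2.

But that explanation requires nucleoli assembled before the fusion appears. Mine will be injected before the embryo has any, and will be present as dividing cells build them. The wild type's enrichment would confirm that entry is possible.

I could therefore conclude that the mutation impairs nucleolar accumulation. I'll run the comparison as written and report the background-subtracted ratio of nucleolar to nucleoplasmic intensity for each construct.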